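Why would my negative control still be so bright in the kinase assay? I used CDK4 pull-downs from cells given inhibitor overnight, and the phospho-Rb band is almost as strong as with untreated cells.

Most likely, the inhibitor washed away during the pull-down. Palbociclib, ribociclib and abemaciclib bind reversibly, so CDK4 that was inhibited in cells can be fully active on the beads. With palbociclib, cyclin D-bound CDK4 can keep its activating T172 phosphorylation, leaving it ready to work once the drug is gone. Overnight treatment can also increase the amount of cyclin D-bound CDK4.

For a proper negative control, split an untreated pull-down and add 1 µM palbociclib to one half, 10 minutes before the ATP, keeping it present throughout. Give the other half DMSO, and run IgG and no-ATP reactions alongside.

1. If palbociclib removes the band, the assay works. Use this as your negative control from now on.
2. If the band persists with palbociclib but disappears without ATP, suspect a contaminating kinase, especially if the IgG lane is bright too. Preclear the lysate, wash four or five times, and try another CDK4 antibody if needed.
3. If the band appears without ATP in a western readout, your antibody is probably detecting unphosphorylated substrate or a comigrating band, such as IgG heavy chain. Run substrate and beads separately to tell which, then dilute the phospho-antibody or use a light-chain-specific secondary.

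Keep exposures short, since saturation hides real differences. To confirm that the overnight treatment worked, blot the original lysates for phospho-Rb (Ser780 or Ser807/811) and total Rb. Phosphorylation should fall there even when the pull-down stays active, and if it does, there is no reason to raise the dose.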